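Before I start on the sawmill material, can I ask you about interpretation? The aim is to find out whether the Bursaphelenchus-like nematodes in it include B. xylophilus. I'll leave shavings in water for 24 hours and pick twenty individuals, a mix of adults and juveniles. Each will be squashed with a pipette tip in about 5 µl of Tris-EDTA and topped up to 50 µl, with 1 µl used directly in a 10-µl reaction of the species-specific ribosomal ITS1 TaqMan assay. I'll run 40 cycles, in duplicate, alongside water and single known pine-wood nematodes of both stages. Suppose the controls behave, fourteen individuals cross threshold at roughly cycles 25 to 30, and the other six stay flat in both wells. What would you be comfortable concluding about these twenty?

Single-nematode assays are usually established on cultured animals. They rely on a cuticle that can be broken, abundant target and little accompanying inhibitor. Sawmill specimens largely share these properties, because picking individuals from water and diluting them leaves almost all wood extractives behind.

The main question is whether one fiftieth of a crudely squashed juvenile supplies enough DNA. Even a juvenile has hundreds of nuclei, each carrying many ribosomal repeats, so that fraction should contain roughly hundreds to thousands of targets if release is good. Positives at cycles 25 to 30 leave around seven or more cycles before detection becomes unreliable, a margin of roughly a hundredfold or greater. Smaller size should therefore delay a signal without abolishing it. The known juvenile control tests this directly, and the absence of late or discordant wells argues against samples fading below the limit.

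A complete miss during transfer or crushing remains possible, particularly with tougher dispersal juveniles, and duplicate wells would share that failure. However, visibly ruptured specimens are unlikely to release nothing, while related species such as B. mucronatus and other similar nematodes commonly occupy the same wood.

The material can be concluded to contain B. xylophilus, with fourteen individuals identified as that species. The other six are most likely different nematodes, which this assay cannot name. A general nematode PCR with sequencing would be needed only to identify them or certify each negative, and would not alter the finding for the material.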